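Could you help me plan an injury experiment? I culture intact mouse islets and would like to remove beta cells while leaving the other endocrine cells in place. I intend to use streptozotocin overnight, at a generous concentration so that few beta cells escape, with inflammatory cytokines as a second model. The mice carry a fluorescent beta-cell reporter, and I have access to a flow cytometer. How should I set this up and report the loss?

Titrate first, because a generous dose is likely to kill the cells you want to keep. Streptozotocin enters beta cells through GLUT2, but its selectivity in intact islets is narrow. Over 16 hours, expect selective loss near 1 mM and death of nearly every cell, including non-beta cells, at 1.5 mM. The usual cytokine mix also kills both populations.

Rest the islets for 24–48 hours, then give 70–100 per condition vehicle or 0.5, 1.0 or 1.5 mM fresh drug for 16 hours. Pool each supernatant with its trypsin-dispersed islets and add a bright viability dye. Exclude debris and count living beta, living non-beta and dead cells. Leave the dead unassigned, since dying cells lose the reporter.

For each type, divide its living percentage of all cells, dead included, by the same percentage in vehicle. Check for similar recovery with counting beads. Choose a dose where the beta ratio falls and the non-beta ratio stays near one. If both fall, go lower. Assess cytokines the same way. These doses rest on limited evidence, so let your own titration decide.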